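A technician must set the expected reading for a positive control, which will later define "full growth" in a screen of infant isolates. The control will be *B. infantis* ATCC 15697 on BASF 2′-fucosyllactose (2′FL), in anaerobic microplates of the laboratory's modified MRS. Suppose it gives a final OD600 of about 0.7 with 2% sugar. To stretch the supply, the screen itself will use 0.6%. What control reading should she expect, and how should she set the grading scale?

**Question 1. Roughly what should the control read at 0.6%?**

She should expect nearly double, or somewhere around 1.3, provided readings are kept within the instrument's linear range by dilution. Scaling by sugar would predict 0.7 × 0.6/2, or about 0.2, which is wrong even in direction. This strain's final OD is highest at 0.4–0.8% 2′FL and falls as more is added. Keeping 0.7 as "full growth" would therefore set the standard far too low. The pattern is known for modified MRS without acetate and Tween 80, so she should confirm it in her own recipe.

**Question 2. How can she confirm it, and should she expect acid to explain the difference?**

She should grow the control at 0.6% and 2% side by side, with identical base medium strength. After 72 hours she should resuspend the cells and measure both OD and pH. A clearly lower OD at 2% confirms that the higher dose understates the control.

Acid is probably not the explanation. The cause is unknown, but cultures at 2% contain no more of the main fermentation products than those at the peak. Since products reflect acidity only indirectly, pH is still needed. If the 2% wells are no more acidic, acidification alone is unlikely. If they are more acidic, she should repeat with added buffer.

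**Question 3. How should she then build the scale?**

She should run the control at 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2% and define full growth from its measured peak. Economizing has a limit, as 0.2% gives an even lower OD than 2%. Any isolate that looks weak or moderate in the screen needs the same series, because its best concentration may differ. She should then grade it by dividing its own blank-corrected peak OD by the control's, recording both concentrations.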